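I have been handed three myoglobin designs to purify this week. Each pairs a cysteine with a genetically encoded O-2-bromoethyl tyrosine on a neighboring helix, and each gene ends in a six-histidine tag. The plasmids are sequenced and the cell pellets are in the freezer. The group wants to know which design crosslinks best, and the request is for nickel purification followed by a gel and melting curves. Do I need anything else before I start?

I would worry about the tag if the electrophile were chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine. With those residues, His tagging and nickel purification can give dimers and oligomers even at a good site, so I would start with untagged protein and ion exchange. These designs use O-2-bromoethyl tyrosine, which is less reactive and is compatible with His tags. I have no reason to reclone, and the C-terminal tag will usefully exclude chains truncated at the amber codon. I will run the nickel column as requested and compare each design with the unstapled parent.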